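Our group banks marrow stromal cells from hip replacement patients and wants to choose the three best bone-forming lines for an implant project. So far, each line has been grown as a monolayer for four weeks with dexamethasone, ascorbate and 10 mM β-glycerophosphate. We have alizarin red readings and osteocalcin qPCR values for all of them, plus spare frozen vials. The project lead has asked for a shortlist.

**Before ranking donor lines, repeat the induction at a fixed phosphate dose.** Cells free phosphate from β-glycerophosphate largely through alkaline phosphatase, so exposure differs between patients, rises with differentiation and drops at each feed. Phosphate itself changes staining and osteocalcin, so the existing scores could rank lines by the dose they received.

1. Combine 0.3 M dibasic and 0.3 M monobasic sodium phosphate, about 4:1, to pH 7.4, and filter-sterilize. This stock needs no enzyme to act.
2. Dilute it 1:100 in low-glucose DMEM with 10% serum, leaving out β-glycerophosphate. Every line now gets 3 mM added phosphate, about 4 mM overall. Do not add 10 mM, which worsens mineral and suppresses collagen synthesis.
3. Include 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and 20 mM HEPES. These are workable rather than optimized amounts.
4. Induce at confluence on gelatin-coated plastic for 28 days, making medium weekly and feeding twice a week. Assay spent medium to verify similar exposure.
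5. Keep induced wells without added phosphate for RNA, because they reveal how much expression depends on the supplement.
6. Wash and fix mineral wells using Tris-buffered saline, since phosphate buffers contaminate the assay. Scrape into 1 M HCl, extract for 48 hours at 37 °C and centrifuge.
7. Measure calcium with o-cresolphthalein complexone and phosphate with malachite green. Record both amounts and the molar Ca/P ratio. Values far below bone's 1.63 suggest precipitation that stains and infrared spectra can overlook.
8. Shortlist by mineral amount among lines with near-bone ratios. Confirm their mineral phase by X-ray diffraction, because protein-bound ions also enter the ratio.

Expect steadier dosing, but not necessarily better mineral than 3 mM β-glycerophosphate gives. Evidence is limited and laboratories disagree, so check steps 4 and 7 on two lines first. Retitrate before moving onto implant scaffolds.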